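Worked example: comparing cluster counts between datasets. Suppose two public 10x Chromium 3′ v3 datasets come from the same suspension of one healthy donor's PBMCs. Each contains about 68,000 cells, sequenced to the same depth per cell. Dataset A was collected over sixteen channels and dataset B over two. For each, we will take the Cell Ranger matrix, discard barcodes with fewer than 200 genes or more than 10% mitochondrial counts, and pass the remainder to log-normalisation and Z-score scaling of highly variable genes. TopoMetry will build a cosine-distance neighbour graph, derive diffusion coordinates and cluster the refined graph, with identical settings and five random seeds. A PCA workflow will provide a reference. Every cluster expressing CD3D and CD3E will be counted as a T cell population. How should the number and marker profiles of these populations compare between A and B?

Let's follow one T cell from the tube into the chip. It waits in the same suspension whichever dataset it will join, so with comparable handling times we have little reason to expect different stress responses. Then it enters a channel. In A, it is one of about 4,250 recovered cells, whereas in B it is one of about 34,000, well beyond the usual 10,000 for standard v3. The number of droplets per channel stays about the same, so it is much more likely to have company.

How much more likely? Using the rough rule of 0.8% doublets per thousand recovered cells, we get about 3% in A and around a quarter in B. That means roughly 2,000 mixed barcodes against 15,000 or more. A few hundred similar profiles can form a cluster, so this is easily enough to matter.

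Within minutes, our cell lyses beside perhaps a monocyte or a B cell, and both sets of transcripts receive one barcode. The combined profile comfortably exceeds 200 genes and has a normal mitochondrial fraction, so it passes our filters. Normalisation adjusts its size but leaves the mixture, and the graph places it beside similar mixtures. Because it still contains CD3D and CD3E, we count that cluster as T cells. Changing seeds won't remove it, and PCA sees the same mixed profiles.

We should therefore expect more apparent T cell populations in B, although the exact number depends on resolution. The genuine naive, memory and cytotoxic populations should be shared, while B's extras should combine CD3 with LYZ and CD14, MS4A1 and CD79A, or other incompatible programmes, often with higher UMI counts. Before comparing diversity, we should run doublet detection per channel with loading-appropriate rates, inspect mixed-lineage clusters and recluster at matched cell numbers. The counts should then converge, though some T–T doublets will remain.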